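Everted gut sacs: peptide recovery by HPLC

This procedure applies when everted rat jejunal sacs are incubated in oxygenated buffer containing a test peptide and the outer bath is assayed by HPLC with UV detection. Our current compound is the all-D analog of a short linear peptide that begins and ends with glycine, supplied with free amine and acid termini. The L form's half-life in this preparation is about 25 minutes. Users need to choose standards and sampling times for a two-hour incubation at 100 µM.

1. Look at the terminal residues first. An all-D label suggests that standards near the dose will suffice, but glycine is achiral. An unblocked terminal glycine can still be removed by the exposed brush border, even beside a D-residue. Capped, cyclic or D-ended compounds may last far longer and fall outside this estimate.

2. Take twice the L half-life as your working value, here 50 minutes. This choice matters most, since it sets both the schedule and the assay range. For a similar peptide without L data, guess 80 minutes.

3. Compute the surviving fraction as 2^(−t/half-life), with t measured from dosing. Expect about 19 µM at two hours. Repeat with 25 and 100 minutes to allow for error, which gives roughly 4 to 44 µM.

4. Prepare standards from 1 to 120 µM, and confirm that the lowest is measurable after quench dilution. UV detection may struggle there, and an L comparator will reach that limit sooner.

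5. Resolve the parent from products lacking the first glycine, the last glycine and both. D-substitution can change which dominates, and a coeluting fragment would inflate recovery.

6. Pilot the incubation at 0, 15, 30, 50, 75 and 100 minutes. The doubling rule has little data behind it, reports from other labs are mixed, and rates depend on tissue condition and area per bath volume. Regress ln(concentration) on time and use −0.693/slope as the half-life. Extrapolate only if the plot is straight.

7. Verify that product peaks grow as the parent shrinks, because uptake and sticking to glassware also remove peptide.

8. If you assay activity, include mixtures of the parent and its main fragments. Fragments in large excess can inhibit the parent, although their effect at naturally formed levels is uncertain.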